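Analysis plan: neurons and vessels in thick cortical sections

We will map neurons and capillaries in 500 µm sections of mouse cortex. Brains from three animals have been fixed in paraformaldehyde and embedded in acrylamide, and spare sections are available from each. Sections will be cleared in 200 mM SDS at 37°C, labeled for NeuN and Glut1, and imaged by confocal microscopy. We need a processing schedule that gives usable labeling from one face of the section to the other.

Clearing time will be chosen from each antibody's staining depth profile. Transparency will not be the endpoint. Under these conditions, labeling is best after one to two days and reaches less deeply by three, probably through epitope damage, even when DAPI and surface staining look normal.

Sections from each animal will be cleared for one, two or three days, with everything else held constant. After washing, they will be stained for only 18–24 hours to expose differences in penetration, then imaged through their full thickness with identical settings.

Each plane will be segmented, and corrected signal calculated as mean intensity inside the mask minus mean intensity outside it. The primary outcome is the depth at which this signal falls to half its maximum. Brightness will be reported alongside it, because tissue that has lost epitopes consumes less antibody and can appear better penetrated.

We will adopt the duration that gives deep, bright labeling without substantially harming either target. Because results from other laboratories are mixed, we will verify labeling at the center after a full three-day stain before processing the remaining sections.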